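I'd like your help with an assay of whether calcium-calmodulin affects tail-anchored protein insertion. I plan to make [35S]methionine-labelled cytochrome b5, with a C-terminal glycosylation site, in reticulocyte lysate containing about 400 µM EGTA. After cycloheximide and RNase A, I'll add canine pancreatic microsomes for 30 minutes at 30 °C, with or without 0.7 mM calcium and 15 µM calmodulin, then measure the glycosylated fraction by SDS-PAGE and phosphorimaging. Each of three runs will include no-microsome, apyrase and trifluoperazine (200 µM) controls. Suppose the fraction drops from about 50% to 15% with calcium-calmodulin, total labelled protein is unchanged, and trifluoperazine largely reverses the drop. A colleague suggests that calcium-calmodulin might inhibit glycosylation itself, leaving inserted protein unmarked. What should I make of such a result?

For your colleague to be right, calmodulin would have to block a reaction on the far side of the membrane. Oligosaccharyltransferase acts in the microsomal lumen, and added calmodulin stays outside, where it can readily bind the hydrophobic tail anchor. Calcium could enter, but your excess over EGTA is roughly 0.3 mM, an ordinary concentration for the ER lumen. Trifluoperazine also restores glycosylation with that calcium still present, which points to calmodulin. Impaired glycosylation is therefore an unlikely explanation, while the unchanged total label argues against degradation or reduced synthesis.

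I would take the result to mean that calcium-calmodulin inhibits post-translational insertion of cytochrome b5, by about 70% under your conditions.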